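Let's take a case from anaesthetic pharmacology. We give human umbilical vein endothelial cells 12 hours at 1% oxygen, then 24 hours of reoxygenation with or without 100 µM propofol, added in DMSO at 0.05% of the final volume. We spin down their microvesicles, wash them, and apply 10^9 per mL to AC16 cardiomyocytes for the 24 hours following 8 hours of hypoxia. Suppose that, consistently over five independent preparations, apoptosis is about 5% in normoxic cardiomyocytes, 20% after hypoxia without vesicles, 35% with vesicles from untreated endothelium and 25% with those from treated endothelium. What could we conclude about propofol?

Vesicles from injured endothelium raise apoptosis from 20% to 35%, whereas those from propofol-treated endothelium raise it to 25%. The added injury therefore falls from 15 percentage points to 5. Since equal numbers are applied, this reflects a change in harm per particle and says nothing about how many are released.

Propofol is lipophilic, so some could travel in the vesicle membranes and protect the cardiomyocytes directly. However, 10^9 vesicles per mL, each a few hundred nanometres across, supply only roughly one part per million of membrane by volume. Even with several-thousandfold partitioning from 100 µM and no loss during washing, they would deliver roughly 1 µM or less. Direct protection in culture generally takes tens of micromolar, so carryover is an unlikely explanation.

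DMSO could also contribute if the untreated endothelium receives no vehicle, since it scavenges hydroxyl radicals. Yet 0.05% usually has little effect on these cells, and it would have to remove much of the vesicles' toxicity to change the reading. Matching the vehicle is sensible, but solvent is unlikely to account for this difference.

The reasonable conclusion is that propofol, given during reoxygenation, makes endothelial microvesicles less harmful to hypoxia-injured cardiomyocytes, removing about two thirds of the extra apoptosis they cause. The vesicles do not become protective, since 25% still exceeds the 20% seen without them. The result does not identify the altered cargo or establish benefit in patients, whose free propofol concentrations are far below 100 µM.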